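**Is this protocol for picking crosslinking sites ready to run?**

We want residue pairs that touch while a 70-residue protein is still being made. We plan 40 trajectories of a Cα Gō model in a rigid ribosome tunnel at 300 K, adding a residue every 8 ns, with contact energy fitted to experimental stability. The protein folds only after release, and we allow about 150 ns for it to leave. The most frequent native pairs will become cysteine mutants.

**Best answer**

You are feeding a narrow passage on a much shorter timescale than you allow for emptying it. When material enters a confined space faster than it moves on, it tends to accumulate, and pieces that would have stayed apart are pressed together.

Your chain has to diffuse outward to make room, yet nearly twenty residues arrive in the time allotted for one escape. Overly fast growth in such models can raise the fraction of native contacts, Q, probably through crowding. Your top pairs could therefore be products of the schedule, and you would make mutants for contacts that a slower chain rarely forms.

The addition interval must allow for travel along the tunnel as well as local folding, even for a protein that folds after release. Before production, time the escape of released chains, and treat intervals far below that as suspect. This is only a rough guide, so run 30 to 50 independent trajectories each at 8 and 80 ns, and compare mean Q, with uncertainties, at every chain length. If 8 ns gives higher Q, drop it and test 80 against 800 ns. Rank your pairs at the shortest interval that matches its tenfold slower partner.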